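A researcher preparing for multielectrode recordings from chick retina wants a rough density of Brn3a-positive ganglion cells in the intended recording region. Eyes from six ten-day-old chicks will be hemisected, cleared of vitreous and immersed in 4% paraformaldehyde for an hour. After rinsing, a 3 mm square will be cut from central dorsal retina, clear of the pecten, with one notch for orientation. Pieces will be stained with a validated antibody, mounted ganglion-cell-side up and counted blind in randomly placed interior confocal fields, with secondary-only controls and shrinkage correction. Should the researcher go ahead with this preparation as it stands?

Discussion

The quantity wanted is an approximate number of Brn3a-positive nuclei per square millimetre in one region, so the test for each step is whether it could distort that number enough to mislead the planning of recordings.

Consider first the dissection. Clearing the vitreous can tug on the inner retinal surface, and cutting crushes cells along the margins. However, the ganglion cell bodies lie beneath the nerve fibre layer, the square avoids the pecten where attachment is firmest, and only interior fields are counted. The notch likewise damages only an edge. One notch may not fully distinguish the two faces of a square, but the axon bundles and photoreceptors make the faces unmistakable under the microscope.

Next comes fixation. Paraformaldehyde shrinks tissue, can mask epitopes and adds background fluorescence. Shrinkage would inflate density, but it is being corrected. An hour in an open eyecup is a moderate exposure that suits a nuclear antigen, and the antibody is validated. Background is covered by the secondary-only controls, while the coloured oil droplets of chick cones lie on the far side of the retina, well outside the optical sections of interest. Mounting ganglion-cell-side up also keeps the imaging path short.

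The last issue is what the sample represents. The chick ganglion cell layer contains many displaced amacrine cells, and Brn3a does not label every ganglion cell. Those facts would matter for a total count based on a general nuclear stain or on Brn3a alone, but the stated target is the Brn3a-positive population itself. Density also varies across the retina, which would undermine extrapolation to the whole eye. Here the square comes from the intended recording region, and random fields across six birds will average local variation adequately for a rough figure.

None of these effects is likely to move the estimate by an amount that matters for its purpose. The researcher should go ahead with the preparation as it stands, and can be confident of obtaining a usable regional density.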